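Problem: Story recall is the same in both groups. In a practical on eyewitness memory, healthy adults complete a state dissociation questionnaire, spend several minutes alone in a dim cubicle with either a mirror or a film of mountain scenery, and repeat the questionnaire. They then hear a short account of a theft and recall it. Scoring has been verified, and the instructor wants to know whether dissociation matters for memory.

Likely cause: The scenery film may be acting as a second, weaker induction. Unaccompanied, passive viewing in low light increases absorption generally, and increases depersonalization/derealization (DPDR) among those with an average or strong tendency to dissociate. The groups then differ less than intended.

Check: Separate the DPDR items from the absorption items. Obtain trait dissociation scores on another day, and estimate the film group's change in DPDR at low, average, and high values. Avoid relying on the overall mean, which unresponsive low scorers can dilute. If DPDR went up, equal recall does not establish that memory is unaffected by dissociation.

Fix: Swap the film for something that keeps the mind working, such as a neutral article on the history of ceramics. Leave the cubicle, light level, and timing unchanged, and begin the memory test straight afterward.

Confirm: Repeat the check on the readers. Greater absorption is expected, but DPDR should move very little. Evidence for this replacement is still slim, so verify it in your own class.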